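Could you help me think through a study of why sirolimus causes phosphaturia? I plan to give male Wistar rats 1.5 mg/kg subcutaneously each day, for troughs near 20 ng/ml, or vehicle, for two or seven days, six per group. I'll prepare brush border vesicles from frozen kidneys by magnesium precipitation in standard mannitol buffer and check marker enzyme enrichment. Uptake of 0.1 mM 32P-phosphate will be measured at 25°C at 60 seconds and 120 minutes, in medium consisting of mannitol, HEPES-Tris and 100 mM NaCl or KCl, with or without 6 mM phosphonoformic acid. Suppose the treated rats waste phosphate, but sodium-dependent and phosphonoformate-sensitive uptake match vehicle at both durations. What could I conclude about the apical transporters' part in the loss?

Magnesium precipitation and rapid uptake assays are well established for rat kidney. They rely on sealed vesicles retaining the transporters present at harvest, which promptly frozen tissue generally provides. Comparable enrichment and 120-minute equilibrium values would support comparable preparations.

Drug-free buffers could wash away a direct, reversible inhibitor. However, 20 ng/ml is only about 22 nM in whole blood, mostly bound to cells and proteins, so direct blockade would require an unexpectedly potent off-target interaction. Sirolimus acts through FKBP12 and mTOR, and resulting changes in transporter abundance or trafficking would survive isolation. Washout is therefore an unlikely explanation.

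Uptake at 60 seconds is also beyond the strictly linear phase, which compresses differences. It still depends on transporter activity, however, so this could obscure a small change but probably not substantial downregulation.

The reasonable conclusion is that the phosphaturia is not explained by reduced apical sodium-phosphate transport capacity at either two or seven days. The matching phosphonoformate-sensitive component supports this particularly for NaPi-IIa and NaPi-IIc. Because vesicles receive an imposed sodium gradient, the result does not establish normal flux in the living tubule. Filtered load, cellular driving force and basolateral exit are the next things to examine.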